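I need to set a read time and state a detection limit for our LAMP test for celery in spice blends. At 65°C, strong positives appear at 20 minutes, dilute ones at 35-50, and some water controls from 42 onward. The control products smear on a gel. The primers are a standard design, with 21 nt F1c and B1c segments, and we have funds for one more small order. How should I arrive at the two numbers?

Revise the inner primers first. Your weak positives overlap the blanks, so any cutoff will either lose celery samples or admit false calls. The smears suggest primer-derived products, which shorter stems often reduce.

Make four FIP/BIP pairs by cutting back both F1c and B1c at the 5′ end, keeping all other segments and primers unchanged. Aim near 17, 15-16, 14 and 12 nt, with stem-only Tm values around 57, 52, 47 and 40°C. Leave AT-rich stems longer, and check the complete oligos for dimers.

Follow replicate positives and blanks for 90 minutes with every pair, because the best length is unpredictable. Judge each by its worst blank and adopt the quickest of the cleanest. If none is clean, choose another target site.

Then run about 20 negatives and a replicated dilution series in spice extract. Place the read time after the weak positives and comfortably before any background, and report the lowest level reliably detected by then. Whether trimming changes sensitivity is not established, so both numbers must come from the final primers.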